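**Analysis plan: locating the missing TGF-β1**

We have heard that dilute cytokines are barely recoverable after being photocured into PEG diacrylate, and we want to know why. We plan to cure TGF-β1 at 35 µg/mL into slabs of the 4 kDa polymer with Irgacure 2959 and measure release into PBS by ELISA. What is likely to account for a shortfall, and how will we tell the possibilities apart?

We expect to detect under 2% of the load. Damage by initiator radicals is the probable cause, at least in part: light plus initiator eliminates TGF-β1's ELISA signal in solution, even with albumin present, and light alone does not. Tethering to the polymer and trapping in its mesh may add to the loss.

The primary analysis will use polymer-free TGF-β1 at the working concentration. Readings after light alone, initiator in the dark, and both together will each be divided by the untreated reading. A low ratio only for the combination will implicate the cure, without excluding additional retention in the slabs. Ratios near one will leave tethering and trapping as candidates.

A dilute spike taken through our buffer, tubes and storage will quantify handling loss, and a cell assay will measure activity. Concentrated lysozyme will not serve as a control, since its ready release does not predict this cytokine's behaviour.

If the findings point to the cure or gel, we will soak TGF-β1 into washed blank slabs, compare them with cured-in slabs in a common medium, and advance whichever supplies enough active protein.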